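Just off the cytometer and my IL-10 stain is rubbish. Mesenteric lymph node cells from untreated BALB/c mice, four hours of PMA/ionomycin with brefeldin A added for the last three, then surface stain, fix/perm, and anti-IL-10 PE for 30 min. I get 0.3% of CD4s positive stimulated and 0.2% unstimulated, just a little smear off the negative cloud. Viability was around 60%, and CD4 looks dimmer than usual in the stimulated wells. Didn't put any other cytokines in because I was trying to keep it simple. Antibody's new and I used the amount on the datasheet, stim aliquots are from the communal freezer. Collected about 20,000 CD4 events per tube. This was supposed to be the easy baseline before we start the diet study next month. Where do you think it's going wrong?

Most likely there is very little IL-10 to find. Untreated mesenteric node CD4s often give around 1% or less, and your difference is only about 20 events. Dimmer CD4 is normal with PMA and suggests that it worked.

1. The baseline is near your detection limit. Collect at least 100,000 live CD4s and add CD44 and Foxp3 to focus on likely producers. Check that IL-10 staining survives the Foxp3 buffer.
2. Cell death is hurting you, as 60% viability is low. Process promptly, and use a fixable viability dye and Fc block. If unstimulated wells are equally poor, blame the prep.
3. The stimulation may be weak, especially if the ionomycin is old. Compare fresh stocks with the communal ones, using 50 ng/ml PMA and 500 ng/ml ionomycin for four to five hours, with 5 µg/ml brefeldin A throughout.
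4. The stain may need tuning. Titrate it, keep permeabilisation buffer in the antibody mix and washes, and gate against unstimulated cells.

One run will separate these. Add TNF, which should be abundant after stimulation, and include colonic lamina propria cells as an IL-10 positive control. Poor TNF implicates stimulation or permeabilisation, while good TNF with blank colon implicates the IL-10 stain.

If both work, your baseline is simply low. For the diet study, consider lamina propria, or IL-10 ELISA after 48 to 72 hours of anti-CD3/CD28.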